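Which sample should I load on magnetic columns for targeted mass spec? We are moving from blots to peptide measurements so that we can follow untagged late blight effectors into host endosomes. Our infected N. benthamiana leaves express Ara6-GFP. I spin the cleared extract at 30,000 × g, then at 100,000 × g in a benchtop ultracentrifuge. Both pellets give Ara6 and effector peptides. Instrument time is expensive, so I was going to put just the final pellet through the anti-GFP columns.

Best answer: Give most of your instrument time to the 30,000 × g pellet, resuspended and captured without detergent. Effectors co-purify with Ara6 mainly from there, probably because it collects the larger endosomes. Effector peptides in your final pellet may come from unrelated vesicles, including the pathogen's, which will wash through the column whatever detector follows.

No fold advantage is established, so first run one eluate from each pellet, matched by leaf mass. Compare effector signal alone and divided by Ara6 signal before booking the remaining runs.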